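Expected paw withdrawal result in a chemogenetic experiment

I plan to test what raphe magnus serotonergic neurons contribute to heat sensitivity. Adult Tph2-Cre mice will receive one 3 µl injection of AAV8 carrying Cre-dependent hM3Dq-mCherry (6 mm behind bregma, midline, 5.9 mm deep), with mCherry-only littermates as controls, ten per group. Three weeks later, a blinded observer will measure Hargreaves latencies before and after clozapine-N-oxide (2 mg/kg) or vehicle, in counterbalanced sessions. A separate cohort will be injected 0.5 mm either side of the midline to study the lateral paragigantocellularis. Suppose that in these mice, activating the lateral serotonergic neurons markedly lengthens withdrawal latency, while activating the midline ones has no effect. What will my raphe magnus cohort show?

Your raphe magnus cohort will most likely show longer withdrawal latencies after clozapine-N-oxide, even though the midline neurons have no effect. Vehicle sessions and mCherry-only mice should show little change.

The cause is the injection volume. Three microlitres is 3 cubic millimetres, equivalent to a sphere about 0.9 mm in radius, and it will spread further through the tissue's extracellular space. Your lateral targets are only 0.5 mm from the midline. Cre dependence restricts expression to serotonergic neurons, but both populations express Tph2, so the lateral cells on both sides will acquire hM3Dq and be activated by the systemic drug.

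Blinding, counterbalancing and the control virus cannot reveal this, because the effect really is receptor-mediated. You would wrongly credit raphe magnus with reducing heat sensitivity.

Reduce the volume to roughly 50 to 100 nl, inject slowly, and map mCherry-positive cell bodies in every animal, with exclusion criteria for lateral spread set beforehand. With expression confined to the midline, latency should remain unchanged.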